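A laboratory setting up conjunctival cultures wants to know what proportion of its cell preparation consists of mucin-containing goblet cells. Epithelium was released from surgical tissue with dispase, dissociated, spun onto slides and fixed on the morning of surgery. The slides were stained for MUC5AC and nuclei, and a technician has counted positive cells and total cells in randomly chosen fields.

A hasty count can mistake leftover mucin for ongoing production. A cell's content equals its starting store, plus synthesis, minus release and breakdown. After a week or two in culture, the starting store may still stain although synthesis has ceased, so outgrowths need transcript, full-size protein, storage and secretion followed over time.

These cells were fixed on the morning of surgery. Culture time is zero, so their content is essentially the starting store, which is what the laboratory wants. Calculate 100 × positive cells ÷ total cells, and report that percentage for each donor.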